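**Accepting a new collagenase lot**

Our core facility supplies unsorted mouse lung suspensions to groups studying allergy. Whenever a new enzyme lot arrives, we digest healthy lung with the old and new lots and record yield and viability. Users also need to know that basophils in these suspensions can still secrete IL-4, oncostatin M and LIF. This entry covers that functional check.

1. Seed one million cells from each digest per well in DMEM with serum, using a 96-well plate. Skip enrichment, IL-3 and IgE loading, because naive lung cells can respond without them.
2. **Challenge with 1 µg/mL MAR-1, an antibody to FcεRIα.** It evokes all three cytokines. Do not substitute Ba13 on the strength of Cd200r3 expression. At this dose it tends to evoke none in lung digests, so a good lot could be rejected.
3. Include isotype and medium-only wells for both lots, since their backgrounds may differ.
4. Remove supernatants for ELISA at 3 hours. By the following day, spontaneous secretion has grown and LIF no longer stands out.
5. Require IL-4 above isotype, then compare all three responses between lots. This checks the suspension as a whole, because proving a basophil source takes depletion or purification.
6. Before adopting this check, try both antibodies on cells made with a trusted lot. Support for the preference is limited, and not every laboratory sees the same pattern.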